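## Butterfly scales can reflect redder than their thickness predicts

In Junonia and Precis cover scales, reflectance peaks and troughs from the underside can lie roughly 60 nm to the red of an ideal thin film model based on sectioned lamina thickness. Used uncorrected, the model then predicts wavelengths that are too short, and thickness fitted from spectra exceeds sectioned thickness by about 20 nm. Results differ between labs, so check your own setup.

Sublayers, curvature or ridge birefringence might explain the offset, but none is established. Alternatively, sections may read thin through shrinkage or imaging error, perhaps combined with an underestimated refractive index. Slight tilt is too small to explain the gap, and subtracting the metal coating widens it.

## Check spectra against sections

Record underside spectra and section scales from several evenly colored wing patches of different hues. Compare mean peak and trough positions with the uncorrected model. Measure a known reference film on both instruments.

- If the reference is off, fix the measurement first.
- If the differences are small and scatter around zero, apply no correction.
- If they consistently run one way, calibrate, even if error bands overlap.

This detects an offset and instrument miscalibration, but cannot distinguish complex scale optics from thin-reading sections or a higher index.

## Measure and calibrate the lamina

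The first two steps are workable, though not shown to be better than others.

1. Tilt the microscope stage until the lamina's visible face switches from upper to lower at the measurement site. Take at least twelve thickness measurements across at least three scales per patch.
2. Model a film in air with an index of 1.56. Average over your thickness distribution and illumination cone, which spans 0–30° for a numerical aperture of 0.5.
3. If the check calls for calibration, fit a wavelength or thickness offset to your own data. This is the first fix to try, but its accuracy isn't established. Don't borrow the sizes above.
4. Test the correction on patches left out of the fit.

## When the ideal film is enough

The offset is known for single-layer laminae roughly 100–250 nm thick in visible light. How far it extends to other taxa, ground scales, ultraviolet light or other reflectors isn't established.

Use the uncorrected model to explain spectral shape and color order. Use raw sections to show which identically measured group is thicker when the difference is large. Calibration cannot reveal true thickness, so report both estimates if they disagree. If you need exact wavelengths, run the check first, and keep a correction only if it improves agreement on the patches you left out.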